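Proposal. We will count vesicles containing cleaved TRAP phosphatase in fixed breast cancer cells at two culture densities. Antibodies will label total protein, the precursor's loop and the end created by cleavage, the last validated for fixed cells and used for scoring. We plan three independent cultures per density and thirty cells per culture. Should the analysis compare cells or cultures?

Review. Replication helps only if the vesicles are correctly identified, and this panel resembles those that infer a form from an unbound site. Covered sites can mislead: an antibody can miss the protein α2δ1 in some pull-downs, possibly because sugars intervene. With TRAP, a hidden loop could make precursor look cleaved, so subtraction requires a control lacking the cleaved form.

That error, though, needs a missing loop signal to count as evidence. You score a positive signal from a validated antibody against the cut end, which precursor lacks however it folds. Proceed with the staining as written, average the counts within each culture, and compare the culture means.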